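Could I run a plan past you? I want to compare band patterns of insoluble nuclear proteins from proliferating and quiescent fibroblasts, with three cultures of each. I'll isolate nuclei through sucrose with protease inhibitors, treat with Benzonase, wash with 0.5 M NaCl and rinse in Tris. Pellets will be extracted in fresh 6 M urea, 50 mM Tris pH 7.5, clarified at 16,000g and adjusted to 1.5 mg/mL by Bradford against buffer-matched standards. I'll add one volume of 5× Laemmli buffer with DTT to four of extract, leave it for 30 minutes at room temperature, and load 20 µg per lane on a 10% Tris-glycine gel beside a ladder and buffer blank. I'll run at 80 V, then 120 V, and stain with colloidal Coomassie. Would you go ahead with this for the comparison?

The step most likely to draw a query is the unheated incubation in Laemmli buffer, but it suits these samples. Heating urea accelerates cyanate formation and protein carbamylation, whereas fresh urea at room temperature poses little risk over 30 minutes. After mixing, you will have 4.8 M urea with normal working concentrations of SDS and DTT, which should denature and reduce the extracted proteins adequately.

Salt and DNA could both distort lanes from a nuclear pellet. Benzonase comes before the high-salt wash, so that wash will not inhibit digestion, and the Tris rinse removes most residual NaCl. Urea is uncharged and does not precipitate SDS as guanidinium would. Bradford tolerates urea reasonably well, your standards are matched, and you measure before adding detergent. The loading also works: the final concentration is 1.2 mg/mL, so 20 µg takes about 17 µL, which fits a typical ten-well minigel and is ample for colloidal Coomassie.

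Some highly resistant material may survive 6 M urea and be lost during clarification. Your lanes will therefore represent the salt-resistant, urea-soluble fraction, which is a reasonable working definition of insoluble nuclear protein and should include much of the lamina. Equal protein loading will show differences in the composition of that fraction, rather than amounts per cell, and that matches your aim of comparing patterns.

A 10% gel will run residual histones and other small proteins at or near the dye front, but it resolves lamins and many other structural proteins well. This would matter mainly if small proteins were your particular target. Proteolysis is another possible source of false differences, though inhibitors during isolation and subsequent denaturation make it a modest concern.

Yes, I would go ahead as planned. I am fairly confident that the risk of the preparation obscuring or creating major band differences is low, and none of these concerns justifies changing it.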